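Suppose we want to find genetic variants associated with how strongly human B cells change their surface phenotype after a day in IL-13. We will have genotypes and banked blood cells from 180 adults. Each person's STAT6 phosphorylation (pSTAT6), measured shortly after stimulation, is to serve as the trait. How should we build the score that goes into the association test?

Most people would simply rank the pSTAT6 values. But phosphorylation records an early step, whereas a surface change also requires gene expression. The first needn't guarantee the second: occasional donors phosphorylate strongly without inducing CD23, though donor evidence is thin. Those people would enter your association test misclassified.

So measure the later step too. Unstimulated CD23 falls in culture, which means the baseline must be equally old. After one day, calculate in viable B cells:

Induction = %CD23-positive with IL-13 − %CD23-positive without.

Plot this against pSTAT6. If they agree, keep your trait. If they repeatably disagree, map CD23 induction.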